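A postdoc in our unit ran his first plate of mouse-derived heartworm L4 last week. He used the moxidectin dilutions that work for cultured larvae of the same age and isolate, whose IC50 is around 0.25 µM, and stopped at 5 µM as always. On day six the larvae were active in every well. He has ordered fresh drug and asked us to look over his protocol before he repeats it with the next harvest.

Fresh drug at the same doses will probably give the same result. Paralysing host-reared L4 can take tens of micromolar moxidectin. Cultured larvae are far more sensitive, probably because they are underdeveloped and frail despite moving well. His flat plate shows only an IC50 above 5 µM, and establishes neither spoiled drug nor resistance.

The repeat should reach at least 100 µM, solubility permitting. He should use vehicle plus 0.3, 3, 10, 30, 60 and 100 µM, first checking for precipitation in complete medium and matching the control to the highest solvent level. Cultured larvae run alongside will test the drug stock and let him compare length and moulting.

He can then fit day-six percentage immotile to bottom + (top − bottom) × C/(IC50 + C), using nominal concentrations for C. Responses that stay below 50% give only a lower bound, and a curve without an upper plateau gives an approximate value. The expected gap rests on little evidence, so his paired plates should settle its size.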